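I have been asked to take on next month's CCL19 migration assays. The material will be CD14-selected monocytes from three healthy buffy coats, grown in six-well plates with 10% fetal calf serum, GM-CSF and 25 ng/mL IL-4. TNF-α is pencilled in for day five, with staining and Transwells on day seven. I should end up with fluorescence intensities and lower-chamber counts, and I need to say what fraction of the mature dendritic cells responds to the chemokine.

What will be in those wells on day five? If I only add TNF-α, the cells will mature in IL-4, and that holds them back. I would be giving up half to two-thirds of their surface CCR7 and as much as nearly half of the specific migration I am supposed to measure. They make less CCR7 message and protein under those conditions, which is probably why fewer of them cross. Anyone borrowing the cells for allogeneic CD4 stimulation would get about a third less activation, too.

So I need two media. The first five days stay as written, because differentiation calls for IL-4.

On day five I will harvest the immature cells, spin them down and discard the supernatant. I will also wash them thoroughly in RPMI. Just 1 ng/mL is enough to reduce CCR7, and that is only a twenty-fifth of my starting concentration, so the washing seems worth the time. Then they go into fresh RPMI with 10% fetal calf serum, GM-CSF at 1000 U/mL and TNF-α at 20 ng/mL for 48 hours. No IL-4 goes in, and no IL-13 either, since it also pushes CCR7 down. One well per donor will stay in GM-CSF and IL-4 without TNF-α as my immature reference.

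On day seven I want CCR7 and CD83 in the same panel. CD83 drops so much less that it could look respectable on cells that are short of CCR7.

For migration I will use 8 µm inserts over 750 ng/mL CCL19 and count after five hours. Each donor's mature and immature cells get their own medium-only wells. The fraction I report will be the CCL19 count minus the matching medium count, divided by the number loaded.

I am changing the day-five calendar entry to read, "Wash and replate in GM-CSF plus TNF-α, no IL-4."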